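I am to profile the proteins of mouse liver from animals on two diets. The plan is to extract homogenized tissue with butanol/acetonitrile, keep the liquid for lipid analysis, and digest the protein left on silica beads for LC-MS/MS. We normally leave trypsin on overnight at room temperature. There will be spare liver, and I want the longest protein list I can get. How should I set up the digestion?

First I'll digest replicate liver samples both ways at equal protein input. Against our usual digest I'll run the complete rapid protocol: heat-stable trypsin at 1:25 enzyme:protein, its supplier's buffer with TCEP and chloroacetamide, and an hour's shaking at 60 °C. For cultured cells on these beads, it finds about 25–30% more proteins despite more missed cleavages, so ranking by cleavage could mislead me. That gain isn't established for tissue. I'll switch if identifications and sequence coverage improve beyond replicate scatter. If depth is similar, time and cost will decide.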